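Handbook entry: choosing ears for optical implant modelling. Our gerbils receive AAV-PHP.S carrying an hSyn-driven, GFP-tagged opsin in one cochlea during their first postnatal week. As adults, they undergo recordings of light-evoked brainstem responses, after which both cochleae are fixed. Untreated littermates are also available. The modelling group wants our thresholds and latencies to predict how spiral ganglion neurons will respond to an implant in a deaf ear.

Most people would confirm ganglion GFP in a mid-modiolar cryosection and send the recordings. However, most inner hair cells (IHCs) may also express the opsin despite hSyn, and that section catches very few.

1. Decalcify and cut 220 µm vibratome sections perpendicular to the modiolus. Keep one per turn showing the IHC row with its neurons, so both are well sampled.
2. Stain for GFP, parvalbumin (neurons) and calretinin (IHCs). Use position too, because calretinin marks some neurons.
3. Clear the tissue so that you can collect 30 µm confocal stacks.
4. Score IHCs as positive above the non-neural background mean plus two standard deviations, which keeps calls consistent.
5. Compare total and positive densities of both cell types with untreated littermates, because percentages hide cell loss.
6. If IHCs are positive, compare responses with injected ears whose IHCs were ablated with kanamycin. Neurons may still dominate, but latencies can be longer with labelled IHCs. That evidence is limited and concerns adult injections, so check before releasing values for a deaf-ear model.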